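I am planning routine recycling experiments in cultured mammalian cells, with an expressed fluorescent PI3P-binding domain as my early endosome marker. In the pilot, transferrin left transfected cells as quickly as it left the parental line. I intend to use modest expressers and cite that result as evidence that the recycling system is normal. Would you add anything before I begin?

Stain endogenous Rab11a and check that it still clusters at the centrosome. By sequestering PI3P, your marker can imitate Vps34 inhibition and eliminate the central recycling compartment without slowing transferrin release. Modest expression offers no guarantee.

Using γ-tubulin to locate centrosomes in confocal stacks, plot each cell's juxtanuclear share of Rab11a against marker brightness. Compare with untransfected, tag-only and non-binding mutant cells, where roughly half should be juxtanuclear. Evidence for the probe effect is mainly qualitative and from fibroblasts, so let this comparison decide. If no level matches, omit the probe and immunostain EEA1.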